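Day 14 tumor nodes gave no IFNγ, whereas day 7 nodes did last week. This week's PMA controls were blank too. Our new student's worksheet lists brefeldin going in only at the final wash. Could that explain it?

Yes, if the worksheet reflects what was done. Brefeldin has to be present during stimulation so that IFNγ accumulates inside the cells. Added at the final wash, it arrives after the cytokine has been secreted. With blank PMA controls, this run tells you nothing about day 14 biology.

Ask the student to walk you through what went in and when, and compare that with last week's protocol. The stained samples can't be rescued, but any saved stimulation supernatant is worth an IFNγ ELISA. Plenty of cytokine in the PMA wells would show that stimulation worked and the failure was in trapping or staining.

For the repeat, I'd do the following:

- Stimulate one to two million cells per well for four to five hours at 37°C, using 1 µg/mL peptide, or 50 ng/mL PMA with 500 ng/mL ionomycin.
- Add brefeldin A at 5 µg/mL from the start, or within the first hour. Putting it in the stimulation master mix makes it hard to miss.
- Stain for viability and surface markers, fix, and keep permeabilization buffer in the IFNγ stain and its washes.
- Include an unstimulated well with brefeldin for gating.

Before using more tumor mice, try this on a spare spleen, comparing early and final-wash brefeldin. Gate on CD44-high CD8 cells, since naive cells make little IFNγ even with PMA. If early addition restores the signal, you have your answer. If both are blank, check for omitted ionomycin or degraded stimulants, then the permeabilization buffer and antibody. Strong surface CD69 in a stimulated well without brefeldin points toward a staining problem.

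Once the control works, stagger implants so that day 7 and day 14 nodes are harvested together. A real decline by day 14 is plausible, and a weak peptide response beside a good PMA control would then be interpretable. If you have unfixed frozen cells from this harvest, rest them overnight after thawing and try those first.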